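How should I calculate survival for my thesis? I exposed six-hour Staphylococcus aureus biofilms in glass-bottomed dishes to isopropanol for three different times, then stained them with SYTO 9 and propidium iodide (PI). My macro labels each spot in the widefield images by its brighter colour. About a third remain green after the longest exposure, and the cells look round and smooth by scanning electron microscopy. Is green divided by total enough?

Images like yours are produced by competition between two dyes. SYTO 9 stains nucleic acids in every cell, and PI takes over wherever a damaged membrane admits it. But SYTO 9 has another, unidentified target around the cell's edge, where PI does not take over. Damaged cells whose nucleic acids have apparently escaped end up as green rings with no red, and widefield blur makes them look like survivors.

Your ratio therefore says that no more than a third of imaged cells survived and no fewer than two thirds were damaged. The electron micrographs don't settle it, since PI-positive cells often look normal. For a better estimate, look inside the green cells.

1. Image each exposure, an untreated dish and a killed dish with enough resolution to separate edge from centre, ideally by structured illumination.
2. Replace the brighter-colour rule, which conceals double staining, with scoring by location in each channel. A green centre without PI is intact (I). A red centre is damaged (R), whatever its rim. A hollow green ring without PI is damaged too (H).
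3. Compute I/(I+R+H). Including rings as live multiplies this by 1+H/I, which is 1.25 if a fifth of green cells are hollow and 2 if half are. Measure that share at every exposure time.
4. Photograph one field after DAPI, again after PI, and again after SYTO 9. Empty cells should emerge only in the last picture. Keep this order because 405 nm light also excites SYTO 9. You can check the rim's position with FM 1-43.
5. Count colonies before calling intact cells survivors.

Watch for green centres inside red coats as well. These suggest extracellular nucleic acids on intact cells, and if plentiful they invalidate both limits.

Support for the rings is qualitative and mostly from young, ethanol-treated biofilms of one strain. Results elsewhere are mixed, so use steps 1 and 4 to test your strain, alcohol and dye concentrations.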